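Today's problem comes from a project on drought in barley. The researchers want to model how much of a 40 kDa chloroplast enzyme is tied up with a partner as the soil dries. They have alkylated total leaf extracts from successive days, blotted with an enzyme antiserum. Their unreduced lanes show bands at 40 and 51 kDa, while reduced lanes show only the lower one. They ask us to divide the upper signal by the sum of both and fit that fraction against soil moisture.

Notice that the upper band is at 51 kDa, in a whole-leaf sample. That is the territory of RbcL, the large subunit of Rubisco. There is an enormous amount of it on the membrane, and it can light up nonspecifically more strongly when you omit reductant. So your numerator may contain no enzyme at all. Drought can also lower Rubisco content, which means you could fit a lovely curve to changing background.

Before calculating anything, put the antibody signal on top of the total protein stain. Do position and shape agree with RbcL? Then provisionally call it background. Ask also whether the monomer fades as the upper band appears. Next, and most important, probe a knockout under nonreducing conditions. If the band is still there, it is off-target. No knockout? Use Rubisco-depleted extract, or run unreduced strips with preimmune serum, an unrelated antibody and secondary only.

The evidence behind this caution is slim, and a true complex can run in the same place, so do the test. Fit the model only once you have signal that demonstrably comes from the enzyme.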